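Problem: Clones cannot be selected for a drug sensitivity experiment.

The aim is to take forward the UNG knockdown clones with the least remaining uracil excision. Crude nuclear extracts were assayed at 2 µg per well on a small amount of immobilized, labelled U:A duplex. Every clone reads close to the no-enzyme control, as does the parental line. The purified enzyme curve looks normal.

Most people would first load more extract, but above roughly 0.5 µg per well this tends to reduce cleavage, probably because other proteins cover the substrate. Even a failed knockdown can then look complete.

Repeat the assay with 1 µg/ml herring sperm DNA in every sample and standard to divert those proteins. The threshold varies with the setup, so titrate this competitor at your highest load, keeping the lowest concentration that maximizes cleavage without affecting standards. Select clones only after a dilution series shows parental activity rising in proportion to protein.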